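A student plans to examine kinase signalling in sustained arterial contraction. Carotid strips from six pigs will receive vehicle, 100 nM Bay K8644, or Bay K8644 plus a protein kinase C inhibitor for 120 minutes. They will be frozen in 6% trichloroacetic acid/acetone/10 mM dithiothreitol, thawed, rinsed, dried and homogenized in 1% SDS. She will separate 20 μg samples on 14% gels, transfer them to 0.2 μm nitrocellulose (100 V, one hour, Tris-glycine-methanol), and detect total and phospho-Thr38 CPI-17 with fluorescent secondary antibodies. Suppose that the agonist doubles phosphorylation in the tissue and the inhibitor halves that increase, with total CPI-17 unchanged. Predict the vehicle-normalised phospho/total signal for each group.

If vehicle phosphorylation is set to 1, doubling gives 2. The inhibitor removes half of the increase, leaving 1.5. Since total CPI-17 is unchanged, the blot should reproduce these ratios unless processing distorts them.

One possibility is that phosphate is lost before electrophoresis. Freezing in trichloroacetic acid and acetone stops kinases and phosphatases, and denatures them as the tissue thaws. The protein remains precipitated through rinsing and drying, and SDS then dissolves it while keeping the enzymes inactive. Phosphothreonine is stable to this acid treatment and to ordinary electrophoresis and transfer buffers. Substantial dephosphorylation would require surviving enzyme activity, which is unlikely here.

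A second possibility is that this small protein, about 17 kDa, runs off the gel or passes through the membrane. However, a 14% gel resolves that size well, and 0.2 μm nitrocellulose with methanol in the transfer buffer retains it well. One hour at 100 V is a reasonable transfer. Even if some protein were lost, the same fractional loss in every lane would cancel on normalisation to vehicle, as would any constant difference in recovery or antibody affinity between the phosphorylated and total signals. Loss would matter only if it pushed the phosphorylated band down to background. CPI-17 is abundant in tonic arterial muscle, so 20 μg should be adequate with fluorescent detection. The vehicle band will be the faintest and will contribute most of the uncertainty, but there is no particular reason to expect it to vanish.

The predicted vehicle-normalised phospho/total signals are therefore about 1.0 for vehicle, 2.0 for Bay K8644, and 1.5 for Bay K8644 plus the protein kinase C inhibitor, with similar total CPI-17 bands in all three groups.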